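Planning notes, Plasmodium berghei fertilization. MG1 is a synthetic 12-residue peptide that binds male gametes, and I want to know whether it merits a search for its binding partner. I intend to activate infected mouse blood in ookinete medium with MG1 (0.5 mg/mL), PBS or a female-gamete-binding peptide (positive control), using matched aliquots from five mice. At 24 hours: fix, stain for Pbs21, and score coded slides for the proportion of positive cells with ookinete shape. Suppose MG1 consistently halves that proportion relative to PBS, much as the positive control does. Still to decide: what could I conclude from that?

Your readout suits the question because Pbs21 appears on activated females whether or not they are fertilized, and persists on zygotes and ookinetes. Females that miss fertilization therefore stay in the denominator as round cells. Selective loss of those cells could distort the proportion, but to mimic your result MG1 would have to preserve or add a large number of round cells without reducing ookinetes. That is unlikely in matched aliquots, and counts per volume would confirm it.

Nonspecific inhibition deserves more thought. Your dose is roughly 0.35 mM, and neither PBS nor the positive control tests for effects of an irrelevant peptide. Residual trifluoroacetate should be around a millimolar or less, which properly buffered medium should tolerate, and short soluble peptides are not generally toxic at this level. A strongly cationic or hydrophobic sequence would raise my concern, but nothing you describe suggests toxicity explains a halving.

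The assay also spans exflagellation, fusion and subsequent development, so a block at any of these would give the same score. Binding to male gametes makes an early effect the likeliest, although it does not establish one.

You could conclude that MG1 reduces ookinete conversion by about half in vitro, consistent with interference with male gamete function or fertilization, and that it merits a search for its partner. Matching the positive control would not imply a shared mechanism or prove that the partner is a fertilization receptor. As you begin, include a scrambled peptide, count exflagellation centres at about 15 minutes, and add MG1 an hour or two after activation. Normal exflagellation, with no inhibition from scrambled or late-added peptide, would point to a sequence-specific effect on fertilization.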